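A control that quietly does part of the treatment's work makes the treatment look feeble. Consider the solvents DMSO and polyethylene glycol, used to deliver poorly soluble drugs to infected mice. Together they can curb bacteria and inflammation, so a drug judged against solvent alone has less disease left to cure.

Or consider fruit flies whose neurons are silenced by an introduced protein. Controls receive an inactive form, yet this can blunt larval attraction to pheromones, possibly through indirect toxicity. In both fields, it takes a less manipulated group to reveal that the baseline has moved.

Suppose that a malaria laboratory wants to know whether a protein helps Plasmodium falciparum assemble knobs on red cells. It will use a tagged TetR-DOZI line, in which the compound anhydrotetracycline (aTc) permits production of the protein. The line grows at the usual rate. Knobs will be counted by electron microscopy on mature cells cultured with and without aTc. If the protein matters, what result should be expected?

Expect fewer knobs without aTc, but possibly only slightly fewer, or no detectable change. Like the solvent-treated mouse and the control fly, the parasite on aTc has undergone an intervention. Such lines can already have weakened nutrient transport, probably because aTc restores production incompletely. Whether knobs suffer is unknown, but any existing loss would be missed, and a useful protein might be written off.

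Normal growth cannot certify a TetR-DOZI line, and matching counts may be equally deficient counts. The laboratory should measure knobs per square micrometre in the unmodified parent too, at the same stage, with and without aTc. It should compare each engineered culture directly with that parent. If both are low, the finding is an impaired line, and the protein's importance remains open.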